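Dear Mira,

An effect can come and go while you wait to measure it. Factors that push mouse stem cells to differentiate can alter gene expression within a day. The responding cells then grow poorly and are outnumbered by their neighbours, so a late harvest of a pooled screen loses the strongest factors.

Likewise, blocking protein synthesis can hold back a gene's response to a stimulus, yet its RNA later catches up, probably through stress signals and lost feedback. Measured then, the gene seems never to have needed new protein. In both cases, later events cover the evidence.

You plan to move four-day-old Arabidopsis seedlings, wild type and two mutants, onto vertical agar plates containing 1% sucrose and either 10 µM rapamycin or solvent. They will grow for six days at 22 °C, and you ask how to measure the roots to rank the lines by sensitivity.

You too have a trigger followed by a wait. Your roots keep lengthening as that RNA keeps accumulating, and in wild type, inhibition by this dose can vanish within one or two days. The mechanism may be quite different, possibly precipitation, but a six-day total would understate sensitivity and draw your lines together.

So mark each tip at transfer and every 24 hours. Divide each day's mean treated growth by that of the same line's solvent control on the same day. If the ratios climb towards 1, compare all lines over one early window, probably the first two days, and report recovery separately.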